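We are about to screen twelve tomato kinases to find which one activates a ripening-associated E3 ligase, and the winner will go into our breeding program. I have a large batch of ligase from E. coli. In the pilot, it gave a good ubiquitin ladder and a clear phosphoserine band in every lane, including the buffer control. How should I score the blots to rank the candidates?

Bacterially made ligase can apparently already carry enough Ser/Thr phosphate to be active, which would make a true activator score poorly. Support for this is slim, so test your batch first. Compare untreated, mock-treated and lambda phosphatase-treated portions. If phosphatase lowers both band and ladder, repurify the stripped ligase and screen on that, with ATP and kinase-dead controls. Rank candidates by how well they restore activity and tag-normalized phospho-signal at equal ligase input, excluding ladders from ubiquitinated kinase. If activity persists after confirmed stripping, this assay does not require phosphorylation. Verify any winner in plants.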